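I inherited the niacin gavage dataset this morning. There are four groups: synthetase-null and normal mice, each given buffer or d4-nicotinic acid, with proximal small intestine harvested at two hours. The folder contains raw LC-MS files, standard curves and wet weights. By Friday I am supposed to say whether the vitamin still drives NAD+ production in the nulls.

My instinct is to integrate the heavy NAD+ peaks and stop. But would the deuterium survive every route? Once the dose becomes nicotinic acid riboside (NAR), BST1 can remove its ring and attach resident nicotinamide. That makes nicotinamide riboside (NR), which needs no synthetase. My tracer would have ferried ribose into NAD+ while leaving no mark, and I would wrongly report failure.

So I need amounts, especially of M+0. I'll quantify M+0 through M+4 per wet weight and correct for natural abundance. Then, separately for each genotype, I'll subtract buffer means from dosed means for unlabeled, labeled and total NAD+, attaching confidence intervals. Friday's answer rests on the change in total.

The labels can then help me assign a route. Normal mice should gain mostly M+3, since redox cycling strips one deuterium, and that checks my tracer. If the nulls gain mostly M+0, I'll look for more heavy NAR and more light NR. Without those, I can't distinguish exchange from slower breakdown. Even with them, naming BST1 as the cause would take a double knockout.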